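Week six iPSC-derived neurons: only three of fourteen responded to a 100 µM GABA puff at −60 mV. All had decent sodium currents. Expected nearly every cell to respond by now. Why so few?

I'd first suspect that −60 mV is too close to your chloride reversal potential. A typical K-gluconate internal with 10 to 15 mM chloride puts ECl at about −55 to −70 mV, so even a cell with plenty of receptors passes almost no current. Most iPSC-derived neurons do respond to GABA by week six.

Work out ECl from your solutions, allowing for the junction potential (about 15 mV with gluconate) in your holding voltage. Then puff onto the same cell at −90, −60 and −20 mV. The results should help you sort the causes, listed here with the likeliest first:

- If currents appear on either side of −60, driving force was the problem. Screen at −60 with an internal containing about 130 mM CsCl or KCl, which should give obvious inward currents, or hold near 0 mV with caesium methanesulfonate.
- If nothing appears at any voltage, the puff may be missing the cell, especially if your three responders shared a day or pipette. Check the plume with dye, and try a 2 to 3 µm tip about 20 to 50 µm from the soma, at 3 to 5 psi for 0.5 to 1 second. Use fresh GABA made up in bath solution.
- If responses fade, or the baseline gets noisy as the puffer approaches, leaking GABA may be desensitising the receptors. Park the pipette downstream and leave 30 to 60 seconds between puffs.
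- If delivery and driving force are both good, receptor expression may really be low, since sodium currents can mature earlier. Retest at weeks eight to ten alongside another differentiation, ideally with astrocyte co-culture.

If you're still unsure, apply 100 µM GABA or 10 µM muscimol by fast bath perfusion with the high-chloride internal, and confirm any response with 10 µM gabazine. Include 4 mM MgATP and test at a consistent time, about three to five minutes after break-in, so chloride has equilibrated before much rundown occurs.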